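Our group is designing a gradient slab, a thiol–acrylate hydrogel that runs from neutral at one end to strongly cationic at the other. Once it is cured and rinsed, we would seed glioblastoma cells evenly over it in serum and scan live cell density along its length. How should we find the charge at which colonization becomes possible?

The natural first move is to plot density against position and read off where it climbs. On a rinsed slab, though, that threshold may depend on preparation. For one glioblastoma line on uniform PEG diacrylate-crosslinked gels, dialysis and then ethanol increase live cells on neutral gels roughly tenfold by a week, so that they equal strongly charged ones. The cause hasn't been identified, and you should test whether your slabs do the same.

Cast matching slabs from sterile components, each with a fully neutral end. Leave half for rinsing only. Dialyze the rest against water for several days and follow with 1 hour in 70% ethanol. Give all slabs three PBS washes and 1 hour in medium at 37°C, then seed them at once, along with plastic controls. Map live cells, dead cells and shape on days 3 and 7, since cells on weakly charged gel can spread early and round up later.

If the charged end still wins, report that its advantage persists through this treatment. If the neutral end catches up, report that treated slabs need no minimum charge, and use treated slabs from then on.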